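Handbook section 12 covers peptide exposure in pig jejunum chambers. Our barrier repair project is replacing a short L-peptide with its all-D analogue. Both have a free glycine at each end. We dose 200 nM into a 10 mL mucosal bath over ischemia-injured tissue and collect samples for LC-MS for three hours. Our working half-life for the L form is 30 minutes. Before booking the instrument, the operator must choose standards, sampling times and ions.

1. Set the analogue's provisional half-life at twice the L value, or 60 minutes. Assuming near-complete survival is unsafe because glycine is achiral, and peptidases can still trim it beside D-residues.

2. Calculate survival as 2^(−t/half-life), with t counted from dosing. Three hours leaves 25 nM. Halving and doubling the half-life gives a margin of roughly 3 to 70 nM.

3. Cover bath concentrations of 2 to 250 nM, and verify sensitivity after quenching, so that late samples remain measurable.

4. Acquire ions for products shortened at either end and at both, because the L form's leading fragment may become a minor one.

5. Pilot at 0, 20, 40, 60, 90, 120 and 180 minutes, since the doubling rests on little evidence and labs disagree. If ln(concentration) falls linearly with time, adopt −0.693/slope as the half-life.

6. Confirm that fragments accumulate, because uptake and adsorption also lower the parent.

Do not use this estimate for capped or cyclic peptides, or those with D-residues at both ends, which may last far longer.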